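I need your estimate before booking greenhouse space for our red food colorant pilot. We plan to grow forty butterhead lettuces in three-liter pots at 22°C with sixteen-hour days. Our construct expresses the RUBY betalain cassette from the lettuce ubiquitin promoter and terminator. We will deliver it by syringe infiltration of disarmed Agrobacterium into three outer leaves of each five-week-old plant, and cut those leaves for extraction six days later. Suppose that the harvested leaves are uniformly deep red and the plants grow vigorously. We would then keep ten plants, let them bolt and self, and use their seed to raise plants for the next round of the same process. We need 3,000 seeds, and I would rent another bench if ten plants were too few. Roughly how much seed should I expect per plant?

Ten plants need to supply 3,000 ÷ 10 = 300 seeds each. Lettuce selfs readily and sets roughly 15 seeds per flower head. Assuming a modest 100 to 300 productive heads in a three-liter pot, that gives 100 × 15 = 1,500 to 300 × 15 = 4,500 seeds per plant. Even a third of the lower figure would give 10 × 500 = 5,000 seeds, so the decision survives a sizable error in my assumption.

Could the pigment reduce fertility? RUBY diverts tyrosine into betalain, which might matter if it were expressed throughout a flowering plant. Here, however, expression is transient and essentially confined to three leaves that you remove well before flowering. Losing those leaves should cost vigorous plants little.

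For the same reason, the seed should not inherit RUBY. That would spoil a plan to grow red offspring, but you are repeating the infiltration, so ordinary seed is what you need.

The remaining possibility is poor flowering or seed set. Sixteen-hour days favor bolting, and 22°C is below the temperatures that usually impair lettuce fertility. A tight butterhead can trap its emerging stalk and rot, but even losing half the plants would leave 5 × 1,500 = 7,500 seeds at my lower estimate.

Expect roughly 2,000 to 3,000 seeds per plant. That could be off by a factor of two or three, depending on cultivar, but I am confident that ten plants will cover your target. You do not need another bench.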